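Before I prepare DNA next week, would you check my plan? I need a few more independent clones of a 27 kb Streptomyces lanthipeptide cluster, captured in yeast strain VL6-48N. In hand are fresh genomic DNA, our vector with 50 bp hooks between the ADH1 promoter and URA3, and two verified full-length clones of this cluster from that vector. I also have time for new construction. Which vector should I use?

Correct colonies arise when both hooks recombine with the target, while 5-fluoroorotic acid kills cells whose vector merely recloses. For some Streptomyces clusters, short hooks yield nothing, and then you should put 1 kb arms outside the whole promoter–URA3 cassette. Your verified clones show that these hooks capture this cluster, so rebuilding gains you nothing. Linearize the existing vector, transform spheroplasts with it and your genomic digest, and select as before. Screen for both ends and the middle by PCR, and stay with the design you have.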